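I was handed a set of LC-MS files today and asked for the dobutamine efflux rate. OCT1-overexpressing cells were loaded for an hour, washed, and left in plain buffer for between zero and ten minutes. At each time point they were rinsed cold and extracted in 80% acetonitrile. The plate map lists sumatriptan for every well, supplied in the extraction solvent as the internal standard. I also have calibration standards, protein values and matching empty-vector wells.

Seeing those two drugs together makes me check the order of additions. If sumatriptan is outside living, preloaded cells, it can enter through OCT1 and slow dobutamine export, even at low extracellular occupancy. In that case I could not treat these curves as baseline efflux.

Here, though, it arrives in the acetonitrile. By then the efflux interval is over, and the solvent destroys the membranes. It never meets a working transporter, so I can process the files normally.

I will convert dobutamine-to-internal-standard peak area ratios into amounts using the calibration curve, divide by protein, and express each value relative to time zero for its own cell line. Then I will plot the natural logarithm of the fraction remaining against time. If it is straight, the negative slope gives the efflux rate constant. If it bends, I will report the initial slope and the fractions remaining. The empty-vector wells get the same treatment to show background loss. Nothing needs adjusting for a transport effect of sumatriptan.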